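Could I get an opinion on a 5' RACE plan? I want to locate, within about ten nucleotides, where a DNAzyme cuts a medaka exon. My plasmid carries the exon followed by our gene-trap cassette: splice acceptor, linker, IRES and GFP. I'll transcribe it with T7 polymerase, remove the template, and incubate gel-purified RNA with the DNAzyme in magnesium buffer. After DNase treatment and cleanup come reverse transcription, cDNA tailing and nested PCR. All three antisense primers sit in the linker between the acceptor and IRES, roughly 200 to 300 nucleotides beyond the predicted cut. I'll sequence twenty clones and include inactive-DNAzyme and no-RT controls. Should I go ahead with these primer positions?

The primer positions will work if the linker stays attached to the downstream cleavage fragment, reverse transcriptase can travel from there to the cut, and the anchor marks the true end of the cDNA.

The splice acceptor might seem to threaten the first condition, but purified T7 RNA in magnesium buffer encounters no spliceosome, so the exon and linker remain joined. The IRES might seem to threaten the second, since its structure can stall reverse transcriptase. However, an antisense primer in the linker is extended towards the RNA's 5' end, away from the IRES. The enzyme need only copy 200 to 300 nucleotides of linker, acceptor and exon. The 5' hydroxyl left by a typical DNAzyme is also harmless, because the tail is added to the cDNA and no RNA ligation is required.

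The third condition is the most vulnerable. DNAzyme that survives digestion could remain paired with uncut RNA and stop reverse transcriptase at its binding arm, creating a false end close to the predicted cut. DNase treatment and cleanup make this unlikely, and an inactive DNAzyme with the same arms would produce the same stop. That control also exposes ends caused by RNA folding or magnesium-promoted hydrolysis, while the no-RT control covers residual plasmid. An oligo(dT) anchor could prime internally on the A-rich copy of the acceptor's pyrimidine tract, but those clones would map recognizably to the acceptor, outside the exon.

Untemplated additions, or tail bases matching the adjoining sequence, may blur the junction by a few nucleotides, which is within the ten allowed. Twenty clones should readily reveal a dominant end in a product specific to the active DNAzyme.

The primer positions therefore carry little risk of mislocating the cut, and the experiment should go ahead as planned.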